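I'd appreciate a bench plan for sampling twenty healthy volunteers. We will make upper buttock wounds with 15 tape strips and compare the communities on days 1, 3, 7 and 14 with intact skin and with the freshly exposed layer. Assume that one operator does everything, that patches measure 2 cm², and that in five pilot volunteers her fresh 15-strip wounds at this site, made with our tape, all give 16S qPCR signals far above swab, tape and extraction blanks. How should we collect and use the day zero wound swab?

Use the fresh wound as your deep reference, as you intended. A shallower substitute is needed when stripping removes so much of the outer skin that swabs no longer recover bacterial DNA above background. That can occur at about 15 strips on the upper buttock, but it differs from lab to lab, which is why it should be checked locally. Your pilot is that check, and it shows ample signal with your own operator, tape and site.

1. Mark two patches on one buttock for day zero, and four on the other for follow-up. Record their positions so that you can find them as the skin heals.
2. Leave one day zero patch intact. Strip the remaining five patches 15 times each, using fresh tape every time and the same pressure and motion as in the pilot.
3. Soak a sterile swab in buffer and rub the intact patch firmly to and fro about 50 times. With a new swab, do the same on the day zero wound immediately after stripping it.
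4. Leave the four follow-up wounds unswabbed that day. Sampling can change what is found later, so use a different one at each visit.
5. Collect swab and tape blanks, and include extraction blanks with each batch. Store and process them exactly as you do the samples.
6. Quantify 16S copies before sequencing, as ordinary quality control. Skin swabs give little DNA, so pre-amplification may be needed. Flag any individual sample that fails to exceed its blanks.
7. Compare every follow-up profile with the intact and fresh wound profiles from the same volunteer. Differences between people are larger than those between depths, so a pooled reference would blur your answer.

Go ahead with six patches per volunteer, keeping the 15-strip day zero swab as the deep baseline.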